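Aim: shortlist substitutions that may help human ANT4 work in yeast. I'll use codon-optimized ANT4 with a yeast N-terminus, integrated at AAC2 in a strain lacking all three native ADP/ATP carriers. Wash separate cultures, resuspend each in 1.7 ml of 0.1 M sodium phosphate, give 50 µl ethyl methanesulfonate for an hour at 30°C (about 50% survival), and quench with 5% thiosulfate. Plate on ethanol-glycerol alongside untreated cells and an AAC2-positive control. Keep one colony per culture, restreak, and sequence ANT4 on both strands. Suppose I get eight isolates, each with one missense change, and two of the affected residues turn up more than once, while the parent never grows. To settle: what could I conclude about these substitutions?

EMS alkylates guanine, producing mainly G:C to A:T transitions throughout the genome. Ethanol and glycerol cannot be fermented, so growth requires mitochondrial ADP/ATP exchange, which here depends on ANT4.

Each survivor will also carry mutations elsewhere. Could those be responsible, with the ANT4 changes merely passengers? At roughly tens to a hundred mutations per 12 Mb genome, a 1 kb gene would be hit by chance in about 1% of survivors or fewer. Finding it changed in eight of eight is far beyond coincidence. The isolates come from separate cultures, so they are not siblings, and the repeated residues represent independent selection of the same sites.

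I could therefore conclude that these substitutions very probably enable ANT4 to support respiratory growth in yeast. Growth alone does not say whether they improve folding, import, stability or transport. All go on the shortlist, with changes at the two recurrent residues first in line for rebuilding in the parent and characterizing.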